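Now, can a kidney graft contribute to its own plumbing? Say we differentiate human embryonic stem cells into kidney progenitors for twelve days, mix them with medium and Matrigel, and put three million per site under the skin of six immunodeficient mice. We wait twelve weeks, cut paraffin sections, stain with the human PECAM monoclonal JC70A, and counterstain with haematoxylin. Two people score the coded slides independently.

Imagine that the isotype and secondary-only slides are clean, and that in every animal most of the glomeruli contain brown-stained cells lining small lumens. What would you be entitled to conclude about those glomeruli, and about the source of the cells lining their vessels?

PECAM-positive cells lining lumens are endothelium, and our clean controls argue against nonspecific staining. Could we be seeing mouse vessels that grew into the graft? The antibody would have to recognise mouse PECAM, which those controls do not test. But JC70A recognises the human protein and does not stain mouse endothelium in routine paraffin sections, so host vessels would stay unstained. The only human cells in these animals are the ones we implanted. Mouse cells may contribute too, and blood flow is a separate question, but we can conclude that most glomeruli have formed capillaries lined, at least in part, by human endothelial cells derived from the graft itself.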